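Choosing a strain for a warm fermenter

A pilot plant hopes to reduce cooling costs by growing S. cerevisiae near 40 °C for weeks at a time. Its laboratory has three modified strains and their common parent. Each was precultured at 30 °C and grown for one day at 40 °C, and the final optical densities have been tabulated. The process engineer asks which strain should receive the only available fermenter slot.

It is customary to rank the tabulated densities and advance the winner, but this can discard the best strain. The table describes the first day after a temperature shift, whereas a benefit to sustained growth may take more than a day or two to become detectable. One untested explanation is that all the strains initially draw on components made in the cool preculture. Diluting those components takes doublings, which a saturated flask scarcely provides. Base the choice on serial cultures instead.

First, confirm that the parent is impaired but still grows at the intended temperature, and control that temperature within 0.5 °C. A benefit at 40 °C may be absent a couple of degrees higher.

Next, grow five separate colonies of every strain in YPD at 30 °C. Use each to found its own lineage at OD600 0.1 in 20 mL of YPD, shaken at 200 rpm in the heat.

Then comes the essential step. Every 24 hours, measure each culture and return it to OD600 0.1 in fresh medium, for seven passages. The volume to carry over is 0.1 × final volume / measured OD600, so a reading of 2.0 calls for 1 mL of culture and 19 mL of medium. Retain every candidate through any early ties.

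Plot density against passage number. The delay has little evidence behind it and may vary between strains, so prolong the series while any strain is drifting. Once growth is steady, calculate each lineage's mean over a window chosen in advance, such as the final three passages. Compare each candidate with the parent by a two-sided Welch's t-test, allowing for the multiple comparisons.

Give the slot to the strain with the strongest lead that holds across lineages and consecutive passages. If a single lineage jumps, suspect a mutation and repeat with independent transformants. A matching series at 30 °C reveals whether the gain is specific to heat. Had the plant planned single hot batches from cool seed cultures, the first-day table would have been the relevant evidence.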